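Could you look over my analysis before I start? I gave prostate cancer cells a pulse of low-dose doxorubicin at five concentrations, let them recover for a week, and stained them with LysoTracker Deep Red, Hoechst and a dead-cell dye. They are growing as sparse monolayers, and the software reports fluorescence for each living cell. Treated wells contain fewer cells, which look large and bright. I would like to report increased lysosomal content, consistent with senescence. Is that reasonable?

Yes, go ahead. Expecting a rise causes trouble when Deep Red is totalled over a whole spheroid, where it follows viable tissue and drops as treatment limits growth. You are measuring individual living cells in a monolayer, so having fewer of them does not pull the value down.

Use the same staining time and exposure throughout, and make sure the brightest cells are not saturated. Exclude dead cells and those cut by the image border. Subtract background, take the median integrated fluorescence per cell in each well, and divide by the vehicle median. Plot this against dose, treating independent cultures as your replicates. Show cell area and mean intensity too, so that readers can see how much of the gain comes from enlargement.

A reproducible increase can then be reported as an expanded acidic compartment, and a week is a plausible interval for senescence to develop. Since the dye is not specific to that state, confirm it in parallel wells with senescence-associated β-galactosidase staining and loss of EdU incorporation.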